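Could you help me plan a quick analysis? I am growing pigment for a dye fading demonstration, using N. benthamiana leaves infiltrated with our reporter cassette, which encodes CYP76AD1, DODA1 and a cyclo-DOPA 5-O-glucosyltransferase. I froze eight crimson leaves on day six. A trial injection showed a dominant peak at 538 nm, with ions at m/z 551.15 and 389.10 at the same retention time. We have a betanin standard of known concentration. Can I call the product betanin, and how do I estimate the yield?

A rushed report might count those two ions as two pigments. Because they coelute, the 389 ion is probably just the 551 ion losing glucose in the source. Your reading of the peak as betanin is sound.

The name becomes doubtful when CYP76AD1 and DODA1 are expressed alone. A host enzyme then attaches the glucose, and the leading candidate in this plant, on limited evidence, is the isomer gomphrenin I. Telling those apart takes retention times against both standards. Your cassette supplies its own 5-O-glucosyltransferase, so you can follow the routine betanin assay.

1. Grind each frozen leaf separately and weigh out a portion, so that you can see variation between leaves. Prepare an uninfiltrated leaf as a blank.
2. For every 100 mg, add 1 mL of ice-cold 50% methanol with 0.5% formic acid and 1 mM ascorbic acid. Mix, spin down, and keep the supernatant cold and dark.
3. Inject the samples and a dilution series of your standard onto C18. Raise acetonitrile from 2 to 22% in 0.1% aqueous formic acid across 20 minutes.
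4. Check that the main peak matches the standard in retention time, spectrum and mass. A smaller peak just afterward is usually isobetanin, which beetroot extract will locate. Report it separately.
5. Integrate at 538 nm and read concentrations from the calibration line, diluting any sample above its range.
6. Multiply the concentration in micrograms per milliliter by the extract volume in milliliters and any dilution factor, then divide by grams of tissue. The result equals milligrams per kilogram of fresh leaf.

With the complete pathway expressing well, several hundred milligrams per kilogram is a reasonable expectation. Report the mean and spread as your betanin yield.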